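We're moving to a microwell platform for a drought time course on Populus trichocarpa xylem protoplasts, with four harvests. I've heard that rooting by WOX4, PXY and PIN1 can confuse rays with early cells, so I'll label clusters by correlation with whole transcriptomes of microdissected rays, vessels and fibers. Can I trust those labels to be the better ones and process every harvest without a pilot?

No. Reference matching is workable in your species, but it hasn't been shown to beat markers, and labs get conflicting results on the swap itself.

Use your first harvest as the pilot. Label it both ways, then score photosynthesis and meristem-initiation genes across clusters. If the marker-defined origin matches rays and is high only in photosynthesis, call it putative ray, since rooting there could reverse that lineage. If it shows high meristem and low photosynthesis expression, retain it as a candidate. Subcluster conflicting cases without assigning direction, and carry the supported labels into the remaining harvests.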